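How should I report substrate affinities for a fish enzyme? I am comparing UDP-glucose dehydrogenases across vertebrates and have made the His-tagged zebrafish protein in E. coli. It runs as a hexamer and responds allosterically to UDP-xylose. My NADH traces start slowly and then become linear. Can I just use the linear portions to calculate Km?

**Best answer:** First check for a bound inhibitor. The human enzyme brings UDP-4-keto-xylose from E. coli, even through dialysis and gel filtration, producing a lag and inflated Km values. Evidence for other allosteric homologs is preliminary, so boil a concentrated, imidazole-free aliquot, centrifuge it and look for nucleotide at 262 nm in the supernatant. If it is present and your protein tolerates pH 9.2, wash the loaded affinity column with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes. Verify that nucleotide and lag are gone before fitting.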